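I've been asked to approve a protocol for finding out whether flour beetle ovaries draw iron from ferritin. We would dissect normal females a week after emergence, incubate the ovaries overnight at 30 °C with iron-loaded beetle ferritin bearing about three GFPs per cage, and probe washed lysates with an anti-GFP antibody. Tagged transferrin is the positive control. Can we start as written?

I notice that we would be counting containers to learn about their contents. A tissue needs very few large containers to be well supplied, perhaps too few to detect. Marking their outsides might also stop them being recognised.

Our control carries about one tag per iron atom, whereas the ferritin carries something like one per thousand. For equal iron delivery, I could get a strong transferrin band beside an empty ferritin lane, and wrongly write ferritin off. In the fly prothoracic gland, ferritin-GFP can go undetected although ferritin apparently supplies iron, possibly because of that ratio or because GFP obstructs binding. In beetles I can only suspect the same, but I couldn't interpret a blank.

So I'll ask whether untagged ferritin relieves iron starvation. First I need iron-starved ovaries that still endocytose normally, and a starvation marker that I've shown to reverse when iron returns. Then I'll compare loaded ferritin with iron-free ferritin, heat-denatured ferritin, matched free iron and buffer, using purified protein in transferrin-free medium. If ferritin is a source, intact loaded cages should give the best recovery, and that will be our primary readout.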